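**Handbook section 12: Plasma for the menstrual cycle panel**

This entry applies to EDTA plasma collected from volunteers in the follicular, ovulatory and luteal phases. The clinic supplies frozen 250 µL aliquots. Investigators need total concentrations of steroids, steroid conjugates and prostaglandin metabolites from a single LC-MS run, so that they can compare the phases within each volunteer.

1. Mix in internal standards to track losses. Omit phosphoric acid, which can reduce recovery.
2. Add proteinase K to 0.4 mg/mL and CaCl2 to 5 mM, and shake for 15 minutes at 37 °C. Undigested protein can carry bound hormones into the pellet.
3. Remove protein with 125 µL of 0.1 M ZnSO4 and 250 µL of methanol, shaking and centrifuging cold.
4. Dilute the supernatant to 25% methanol so conditioned HLB retains the analytes. Wash with water, then 5% acetonitrile, and elute with acetonitrile.
5. Check yields against undigested aliquots, because supporting evidence is sparse.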